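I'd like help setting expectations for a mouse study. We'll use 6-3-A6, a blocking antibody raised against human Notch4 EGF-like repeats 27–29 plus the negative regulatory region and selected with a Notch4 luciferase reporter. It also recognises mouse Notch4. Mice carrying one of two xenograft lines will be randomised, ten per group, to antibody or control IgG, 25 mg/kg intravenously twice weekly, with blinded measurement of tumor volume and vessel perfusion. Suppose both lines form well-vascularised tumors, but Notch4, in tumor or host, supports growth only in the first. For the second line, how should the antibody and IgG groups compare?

Selection with a Notch4 reporter establishes that the antibody blocks Notch4, but doesn't by itself exclude binding to Notch1, Notch2 or Notch3. That deserves a thought in well-vascularised tumors, because blocking endothelial Notch1 can produce excess, poorly perfused vessels and slow growth regardless of Notch4.

For that to happen, the antibody would have to bind a paralogue well enough to inhibit it. Notch4 is the most divergent family member, and the negative regulatory regions differ substantially in sequence, so antibodies against this part of the receptor are usually paralogue-selective. Recognising mouse Notch4 doesn't suggest otherwise, since the orthologues are much more alike than the paralogues. Your dose is high, but functional cross-blockade remains unlikely.

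For the second line, expect the antibody and IgG groups to have similar growth curves and final tumor volumes, within the scatter of ten mice per group, and probably similar perfusion. A rich blood supply doesn't make a tumor dependent on Notch4. Growth inhibition should appear only in the first line.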